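Anyone screening sugar-binding proteins would assume that a sugar verifiably coated on the plate has had a fair test. Yet a protein can bind it on one carrier molecule and ignore it on another, possibly because access differs. Its specificity then looks too narrow.

My other reading concerned EWS/FLI, a cancer protein that switches genes on through short DNA repeats. A mutant can seem nearly dead on an isolated repeat and yet work on the natural promoter containing it, perhaps helped by neighbouring factors. In both cases the element is present, but its setting decides the readout.

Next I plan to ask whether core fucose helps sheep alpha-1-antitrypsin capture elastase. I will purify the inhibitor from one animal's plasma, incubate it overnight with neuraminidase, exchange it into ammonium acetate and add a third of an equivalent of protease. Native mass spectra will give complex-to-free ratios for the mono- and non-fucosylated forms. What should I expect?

I would be keeping the element of interest while altering its surroundings, and an effect that needs those surroundings would shrink or vanish. Fucose is my coated sugar or repeat, and the outer glycan is my carrier or promoter. Equal ratios might therefore make me dismiss a fucose that matters in the animal.

Human M1V antitrypsin does this: desialylation leaves its fucose attached but abolishes the advantage, which probably works through the sialylated tips. For sheep I have only a suspicion, since human antichymotrypsin keeps its fucose effect after digestion.

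I must treat neuraminidase as an experimental variable. I'll give untreated and fully desialylated aliquots the same limiting elastase dose, in three independent experiments. For resolved peaks 146 Da apart, I'll divide the fucosylated form's complex-to-free ratio by its partner's. Only if the aliquots agree will I let digested protein stand in for intact.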